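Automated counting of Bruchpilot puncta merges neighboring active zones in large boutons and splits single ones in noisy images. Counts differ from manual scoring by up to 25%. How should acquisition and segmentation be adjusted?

Improve the sampling and signal first, then count local intensity maxima in 3D rather than thresholded objects. Merging usually comes from projections or a global threshold, while splitting comes from noise being accepted as peaks, so no single threshold will fix both.

Use a 60x or 63x oil objective of about NA 1.4, with 50 to 70 nm pixels, 0.15 to 0.2 µm z steps and a pinhole of 0.8 to 1 Airy unit. Average two to four times and avoid saturation, which flattens neighboring peaks into one. A bright secondary such as Alexa Fluor 488 on nc82, an index-matched mountant and NMJs close to the coverslip all help. Keep settings identical across genotypes.

For segmentation, mask the terminal with a slightly dilated HRP signal, subtract background, and deconvolve or apply a Gaussian blur with a sigma of about one pixel. Detect spots with a Laplacian of Gaussian filter, as in TrackMate, starting at a diameter of 0.35 to 0.4 µm and checking the voxel calibration. Merge peaks closer than roughly 250 nm laterally and 600 nm axially. If you need sizes, use the remaining peaks to seed a watershed. Set the detection threshold above the noise peaks in nearby muscle.

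Tune on about ten annotated regions covering large boutons, noisy images and every genotype, then lock the settings and test on fresh images. Score merges and splits separately, because they cancel in the totals. Splits call for more smoothing or a higher threshold, and merges for a smaller spot diameter. Have two people score blind as well, since their disagreement sets a realistic target, and around 10% is a reasonable aim.

If crowded boutons still fail, correct them manually while blinded, or use Airyscan or SIM on a subset. STED resolves Brp as rings, which peak finders can split, so it needs different settings. Above all, check that the remaining error is similar between genotypes.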